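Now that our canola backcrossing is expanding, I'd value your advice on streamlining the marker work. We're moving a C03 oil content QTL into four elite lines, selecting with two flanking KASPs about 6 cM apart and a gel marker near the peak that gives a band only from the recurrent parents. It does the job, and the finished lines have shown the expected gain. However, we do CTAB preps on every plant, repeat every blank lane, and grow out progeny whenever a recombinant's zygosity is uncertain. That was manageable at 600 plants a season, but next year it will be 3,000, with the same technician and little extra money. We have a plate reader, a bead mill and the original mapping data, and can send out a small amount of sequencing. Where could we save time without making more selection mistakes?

Your best saving is to replace the gel marker with a codominant KASP near the peak. At present, a blank can mean either a donor homozygote or a failed PCR, and heterozygotes look like recurrent homozygotes. Calling all three classes directly removes the gels, most repeats and nearly all the progeny tests for zygosity.

I'd make the changes in this order:

- Check that the donor has this C03 segment. Its blank may just be a primer mismatch, but if the segment is deleted or replaced by its A genome homoeologue, a C03-specific KASP there will also miss heterozygotes. Even cleanly segregating SNPs may be reading the A copy. Look in the unfiltered mapping data for neighbouring markers failing together in the donor and the same progeny, and Sanger sequence a parental amplicon shared by both subgenomes. Donor traces with only A genome bases suggest loss, in which case target a confirmed junction or SNPs just outside the segment.
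- Look in the mapping data for peak SNPs that distinguish the donor from all four elites. If the elites weren't genotyped, Sanger sequence a few nearby amplicons from all five parents.
- Order three or four candidate assays, checking that the SNP primers are specific to C03. Amplification of the A genome homoeologue is a common cause of poor clusters in canola.
- Validate on one plate of existing DNA, including the parents, known heterozygotes and your progeny-tested recombinants. Those recombinants best show whether the new marker tracks the old one.
- Replace routine CTAB with bead milling and a quick alkaline extraction in 96-well format. Compare about 48 plants with their CTAB calls, trying 1:5, 1:10 and 1:20 dilutions. Switch when you get at least 95% calls and no disagreements.
- Run the peak assay first, then the flanks only on carriers. Half of each backcross drops out, so 3,000 plants need about 6,000 reactions instead of 9,000. Use 5 µL reactions in 384-well plates if your cycler and reader allow it.

If picking out carriers costs more labour than it saves in reagent, run all three assays on everything. If no peak assay works, the flanks alone are reliable for plants carrying both donor alleles, since double crossovers within 6 cM are around 0.1% or less. You can then sequence just the recombinants you want to keep.

Sow in trays that match the plate layout and cull before potting on. Before crossing, retest each chosen plant from a fresh leaf with all three markers, which catches sample mix-ups cheaply.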